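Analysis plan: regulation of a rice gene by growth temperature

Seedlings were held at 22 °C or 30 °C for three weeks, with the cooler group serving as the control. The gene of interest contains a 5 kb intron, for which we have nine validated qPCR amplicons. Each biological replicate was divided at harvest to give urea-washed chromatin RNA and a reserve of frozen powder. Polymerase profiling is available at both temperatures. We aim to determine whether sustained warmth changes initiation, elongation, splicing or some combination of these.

We will tile total RNA from the reserve alongside chromatin RNA. Chromatin alone is insufficient because it may retain excised introns. If these decay slowly from 5' to 3', their signal can offset the nascent gradient and make faster splicing resemble reduced initiation. This is unlikely in typical long mammalian introns but remains possible in rice.

The model will be S(x) = F × [(L − x)/v + 1/ks + f × x/kd], for position x along an intron of length L. F denotes productive initiation, v elongation speed, ks processing rate, and kd lariat degradation speed in the units of v. The lariat fraction f equals 1 for total RNA and will be estimated for chromatin.

1. We will first calibrate the control total RNA profile against genomic DNA, because its slope determines the interpretation. A decline toward the 3' end implies kd > v, so a rising warm/control total RNA ratio will indicate slower splicing. An increase implies kd < v, so a rising ratio will indicate faster processing. Slower elongation predicts a falling ratio in either case, and initiation alone predicts flat ratios in both fractions.

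2. The change in v will be estimated as the fold change in termination-window reads over gene-body reads, assuming constant termination dwell time.

3. Both ratio profiles will be fitted jointly, with replicate errors, for a common f and fold changes in F and ks. We will examine posteriors across plausible baseline rates. Any fraction regrown separately will receive its own initiation change.

4. Because retention has only been inferred, we will predict chromatin with f = 0 from a fit to total RNA alone. A predicted decline that fails to appear will count as support.

5. We will compare spliced/unspliced ratios, which equal splicing rate over mRNA decay rate, after measuring half-life at both temperatures.

The analysis assumes steady state and little termination within the intron. We will test whether slower lariat degradation explains any rising ratio and treat the size of a processing change as approximate.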